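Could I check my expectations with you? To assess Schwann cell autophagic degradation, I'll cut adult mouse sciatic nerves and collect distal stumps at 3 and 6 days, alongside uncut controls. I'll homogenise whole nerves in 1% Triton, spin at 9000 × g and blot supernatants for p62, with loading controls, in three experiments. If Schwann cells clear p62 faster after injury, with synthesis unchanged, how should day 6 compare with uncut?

With synthesis unchanged, faster clearance lowers Schwann cell p62, so the issue is whether preparation preserves that fall.

Homogenising whole nerve also samples recruited macrophages, which contain p62 and are numerous by day 6. Their contribution would tend to mask a fall. As a rough illustration, if Schwann cell p62 halved and leukocytes supplied a fifth of the material, they would need three times the uncut concentration to cancel it. With Schwann cells proliferating and remaining the main population, partial masking is likelier than reversal.

Triton dissolves membranes but leaves much aggregated p62 insoluble, and the spin discards it with collagen and myelin debris. A shift into aggregates could therefore imitate degradation. Reversing the expected fall, however, would require a substantial insoluble pool in healthy nerve to dissolve after injury, which is unlikely. Cold handling with protease inhibitors should limit digestion by the injured nerve's released lysosomal enzymes.

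Day 6 should therefore show less p62 than uncut nerve, relative to a cellular loading control, although the size of the drop will not measure the clearance rate. Blotting the SDS-solubilised pellet would confirm that p62 was lost rather than redistributed, and co-staining with a Schwann cell marker would locate the loss.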